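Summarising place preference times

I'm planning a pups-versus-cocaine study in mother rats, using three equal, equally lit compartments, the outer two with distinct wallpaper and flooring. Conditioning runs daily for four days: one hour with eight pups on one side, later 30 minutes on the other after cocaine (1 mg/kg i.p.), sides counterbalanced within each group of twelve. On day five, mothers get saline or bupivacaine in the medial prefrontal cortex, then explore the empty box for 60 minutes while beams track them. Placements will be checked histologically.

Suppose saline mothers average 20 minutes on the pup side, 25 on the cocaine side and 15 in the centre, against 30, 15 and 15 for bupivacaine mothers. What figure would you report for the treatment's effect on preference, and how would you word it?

The natural figure is a 20-minute shift in preference score towards the pup side. Taking pup-side minus cocaine-side time, saline mothers score 20 − 25 = −5 minutes and bupivacaine mothers score 30 − 15 = +15 minutes. The treatment effect is the difference between those scores. It corresponds to ten more minutes on the pup side and ten fewer on the cocaine side, so avoid saying that mothers spent 20 minutes longer on the pup side.

Could a natural liking for one wallpaper or floor produce this? The favoured compartment would have to be paired with pups more often in one group than in the other. Your counterbalancing prevents that: within each group, it is the pup side for six mothers and the cocaine side for the other six. Such a liking raises half the scores and lowers the rest, as would any change in that liking caused by bupivacaine. It could add scatter, but it would not be expected to create a 20-minute difference between the means.

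The 20-minute figure therefore stands. Calculate the score for each mother, and use those individual values to obtain a 95% confidence interval for the group difference, since the means alone cannot supply it. I would word the result like this:

“Bupivacaine infusion into the medial prefrontal cortex shifted preference towards the pup-associated compartment relative to the cocaine-associated compartment. The mean preference score (pup-side minus cocaine-side time) was +15 minutes after bupivacaine and −5 minutes after saline, a difference of 20 minutes in a 60-minute test. Bupivacaine-treated mothers spent ten minutes more on the pup side and ten minutes less on the cocaine side, while both groups spent 15 minutes in the centre.”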